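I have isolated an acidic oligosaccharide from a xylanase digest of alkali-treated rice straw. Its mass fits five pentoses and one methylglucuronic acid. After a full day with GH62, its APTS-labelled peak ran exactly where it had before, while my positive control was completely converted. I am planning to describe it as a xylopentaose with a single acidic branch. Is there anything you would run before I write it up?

An unshifted peak after GH62 can still contain arabinose. Methylglucuronic acid or another arabinose on the next xylose can prevent its removal, even with abundant active enzyme. Your compound could therefore have four xyloses, with an arabinose beside the acidic branch.

Give a new aliquot GH51, which can tolerate that crowding, and run it alongside untreated and GH62-treated material. If only GH51 moves the peak, suspect neighbouring branches and locate them by tandem mass spectrometry. Published experience is mixed, so also test both preparations against defined substrates with spaced and adjacent decorations.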